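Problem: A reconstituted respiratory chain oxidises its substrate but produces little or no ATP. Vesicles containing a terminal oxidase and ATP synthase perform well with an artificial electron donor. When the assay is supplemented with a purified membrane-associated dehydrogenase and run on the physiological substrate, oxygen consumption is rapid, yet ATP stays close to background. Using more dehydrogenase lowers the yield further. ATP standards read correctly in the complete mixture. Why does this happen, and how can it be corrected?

The likeliest cause is a proton leak from adding detergent-purified dehydrogenase to finished vesicles. Even amounts of detergent too small to dissolve vesicles make them leak protons, so electron transport continues without sustaining the proton motive force needed for ATP synthesis. More enzyme means more detergent, particularly if the stock was spin concentrated. The correct ATP standards exclude a detection problem.

To test this, drive the vesicles with the artificial donor and add, separately, the enzyme stock, equivalent detergent, and detergent-free buffer. Inhibition by the first two points to detergent, and loss of ACMA quenching despite continued respiration confirms uncoupling. Use several doses, since vesicles may tolerate one enzyme but not another purified in the same detergent.

Correct it by incorporating the dehydrogenase with the oxidase and ATP synthase before detergent removal, so the membrane seals with all three in place. Alternatively, incubate it with concentrated vesicles and then remove detergent. Use polystyrene beads for DDM or Triton, or dialysis for cholate or octyl glucoside. Wash the vesicles, confirm that the artificial donor still drives synthesis, and use the lowest effective enzyme loading.

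If detergent is cleared, the protein or a contaminant may be disrupting the bilayer, which calls for more lipid per protein or further purification. If the buffer alone inhibits, exchange it, looking especially for ammonium salts, which dissipate the pH gradient. Should leakiness persist, use a dehydrogenase that can be handled without detergent.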